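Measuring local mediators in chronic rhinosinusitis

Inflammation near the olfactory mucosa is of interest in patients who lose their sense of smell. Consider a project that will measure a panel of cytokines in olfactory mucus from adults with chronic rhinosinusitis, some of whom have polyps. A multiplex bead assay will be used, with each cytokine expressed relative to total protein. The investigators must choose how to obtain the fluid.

Begin with lavage, but compare it with a sponge before committing. Lavage gives about tenfold more of the gland protein LCN15 per unit protein in younger adults with normal smell, despite the sponge's precise placement. That advantage has not been established for cytokines or inflamed noses. In three or four patients, lavage one side, forehead on the floor, with 1 mL of 37 °C saline for 1 minute. Then sponge the opposite cleft for 10 minutes. Measure cytokines per unit protein within the standard curves. Adopt whichever method is severalfold richer in most patients, or otherwise use the more convenient throughout.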